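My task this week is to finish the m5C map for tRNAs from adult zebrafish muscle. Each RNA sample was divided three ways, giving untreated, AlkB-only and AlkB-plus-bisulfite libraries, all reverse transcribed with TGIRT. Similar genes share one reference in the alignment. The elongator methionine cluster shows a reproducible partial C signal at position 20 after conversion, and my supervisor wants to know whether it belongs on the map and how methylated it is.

First I should look behind the shared reference and write down what each expressed gene encodes at every candidate. Zebrafish elongator Met includes both C20 and U20 genes. My instinct is that the U20 transcripts merely water down the signal, but they could be supplying all of it. TGIRT often puts G opposite acp3U, which appears as C in my reads, and AlkB won't remove that modification.

So my working equation is C/(C+T) ≈ f·m + (1−f)·e. Here f is the C20 share, m is its conversion-resistant fraction, and e is how often U20 reads as C. If f and e were both one half, I would see 25% retention with no m5C. Dividing by f would turn that into 50%. More depth, replicates or unmodified spike-ins wouldn't warn me.

To get f, I'll separate the AlkB-only reads by other differences between the genes. Position 20 must play no part, since miscalled U20 reads would pass for C20.

To get e, I'll count C calls in the U20 members without bisulfite. Then I'll compare untreated with AlkB-only. Mismatches that stay suggest acp3U, while mismatches at C20 that disappear suggest m3C. I could find both. If the genes won't separate, clusters with only U20 can show whether my libraries have the signature.

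Next come the converted reads, which I must assign using differences that survive bisulfite. I'll call m5C only if the C20 members themselves retain C, or the pooled value is clearly above (1−f)·e.

Finally, is it plausible? Position 20 is outside the familiar 34, 38, 48–50 and 72. Across the map, I'll also watch for runs of unconverted stem Cs and 5′ retention caused by trimming leading Ts.

Without that support, the site stays off the map. I'll describe it as likely misincorporation at a modified uridine, probably acp3U, whose identity would need something like mass spectrometry to confirm.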